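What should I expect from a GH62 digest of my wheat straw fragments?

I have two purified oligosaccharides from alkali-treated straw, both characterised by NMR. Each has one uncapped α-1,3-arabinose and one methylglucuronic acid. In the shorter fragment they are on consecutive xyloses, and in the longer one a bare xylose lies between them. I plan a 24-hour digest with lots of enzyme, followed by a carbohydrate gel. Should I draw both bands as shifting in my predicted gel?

Check the xyloses on either side of each arabinose before drawing anything. In your longer fragment the arabinose is isolated, so predict a shift. In the shorter one it sits beside the acid, so predict an unshifted band and little or no free arabinose. The linkage is identical, but a neighbouring acid or arabinose can block GH62 even with your dose and timing.

Digest a second aliquot of each with GH51, which should shift both. Run undigested lanes too, since branched fragments do not migrate by sugar count. Your longer fragment doubles as the activity control. Cleavage by GH51 alone points to crowding, and your NMR already supplies the positions and makes a GH3 test for caps unnecessary.

To reach the bare backbone, use GH51 before GH115, because the adjacent arrangement can also resist the glucuronidase. Then confirm that the product runs with the right linear standard.

Experience with this is mixed across labs, so treat your pair as a check of your particular GH62 before applying it to unknowns.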